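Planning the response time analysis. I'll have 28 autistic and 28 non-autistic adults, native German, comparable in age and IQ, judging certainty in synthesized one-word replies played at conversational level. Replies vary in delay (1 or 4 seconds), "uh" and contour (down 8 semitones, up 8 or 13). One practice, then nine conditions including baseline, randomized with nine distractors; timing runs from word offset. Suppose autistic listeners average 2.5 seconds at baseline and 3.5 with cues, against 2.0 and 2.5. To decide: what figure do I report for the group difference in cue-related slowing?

Your means give 1.0 second of slowing in autistic listeners and 0.5 in non-autistic listeners, so the question is whether anything in the procedure makes subtracting those misleading.

The delay and the "uh" do more than signal uncertainty. Both come before the word, so they let listeners start deciding before your clock starts, whereas the contour unfolds during the word itself. The extra three seconds of silence are not counted in your times, but the head start could shorten some responses. Both groups get the same opportunity, though. To create the whole gap, non-autistic listeners would have to gain half a second more from it, averaged over all cue conditions. Nothing here suggests that, and it would show up as a gap concentrated in the long-delay and "uh" items.

The 13-semitone rise could also sound odd in a synthetic voice and distract sound-sensitive listeners. But playback is at conversational level, and the voice itself is present at baseline. If roughly a quarter of cue trials used that rise, it would need to cost autistic listeners an extra two seconds on each to explain the difference, which is unlikely.

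Finally, the autistic group is already slower at baseline, and slower responders often show proportionally larger costs. Applying the other group's 25% increase to 2.5 seconds predicts about 3.13 seconds, against your 3.5. Simple scaling therefore accounts for only about a quarter of the gap.

Report 0.5 seconds of additional cue-related slowing in autistic listeners, measured from word offset, as the group-by-cue interaction with its confidence interval. That interval may be wide, since each person supplies only one baseline trial. Alongside it, give the proportional result of 40% versus 25% slowing, a ratio of 1.40 to 1.25, or 1.12, which you can examine using log response times.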